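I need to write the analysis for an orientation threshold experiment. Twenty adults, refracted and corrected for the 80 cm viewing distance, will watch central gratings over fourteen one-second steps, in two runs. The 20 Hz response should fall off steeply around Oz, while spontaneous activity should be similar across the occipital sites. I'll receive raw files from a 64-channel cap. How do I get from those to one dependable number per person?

Blur would be the obvious concern with gratings, but everyone will be corrected for the screen distance.

What stands out is that signal and noise have different footprints. If adjacent detectors fluctuate together and one responds much more than the rest, the others provide a running estimate of its noise. Subtracting them costs a share of the response, but can remove a greater share of the fluctuation.

Here those detectors are O1, O2, POz and Iz. If I default to the whole-head average, their information gets diluted among dozens of remote channels. Occipital background stays in, small orientation changes fail to register, and I report thresholds that are too coarse and wander between runs.

I'll therefore reference to the mean of those four plus Oz. This Laplacian-like subtraction can raise z-scores and make orientation thresholds more reliable, even with a smaller response. Channel repair and a look at the average-referenced map come first, since I need five sound electrodes and a compact peak.

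Next I'll average trials in time, score 20 Hz against 13–18 and 22–27 Hz, and choose the electrode with the highest mean z over the seven strongest steps. Working from strong to weak, the threshold is the last nonsignificant step with at least three of the preceding four above 2.33. A second pass with the whole-head average will tell me how much reliability the cluster buys.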